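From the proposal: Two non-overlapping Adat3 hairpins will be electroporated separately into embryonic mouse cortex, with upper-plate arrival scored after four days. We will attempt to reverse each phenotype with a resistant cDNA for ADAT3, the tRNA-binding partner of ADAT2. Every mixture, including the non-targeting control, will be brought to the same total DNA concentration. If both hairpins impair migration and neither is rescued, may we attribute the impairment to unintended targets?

Reviewer's comment: Extra DNA in the rescue groups might ordinarily be blamed for harming neurons, but the mixtures are balanced. My objection is that the test equates restoring a gene product with restoring the complex it belongs to. An interdependent subunit produced without enough of its counterpart may clump instead of assembling. Here endogenous ADAT2 is probably insufficient for the introduced ADAT3. Both rescues would share that weakness, so two failures would be no more decisive than one, and a true migration phenotype could be written off.

The applicants should withdraw this criterion: ADAT3 alone fails to rescue even a specific knockdown that spares its partner. For each hairpin, I request empty vector, resistant ADAT3, ADAT2, and both subunits, with expression matched in cell type and timing. The pair should also be tested without knockdown. Specificity should be judged by whether the co-expressed subunits return positioning to control levels.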